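"This inhibitor is weak" is the hasty verdict when a transporter in artificial membranes keeps working despite a generous dose. Yet a greasy inhibitor can perform far better in native-like lipids, possibly because it enters them more easily. In general, an obstacle between treatment and target can pass for a property of the target.

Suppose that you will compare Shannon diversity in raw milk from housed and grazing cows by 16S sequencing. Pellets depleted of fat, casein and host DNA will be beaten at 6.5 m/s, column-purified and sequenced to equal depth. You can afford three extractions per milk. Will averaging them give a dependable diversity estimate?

All three replicates must get past the same obstacle. Anything it shields is missed every time, so averaging preserves the error.

| Inhibitor assay | Milk profile |
|---|---|
| Lipid may exclude the drug | Walls probably survive the beads |
| Potency looks low | Staphylococcus and Streptococcus shares can look low |
| Protein remains active | Amplicon remains plentiful |

Your replicates could agree closely on an underestimate of diversity, obscuring a grazing effect. And whereas lipids can be replaced, these walls must be weakened.

Even forceful beating can recover less of those genera, and lower diversity, than beating after enzymes. Evidence across laboratories is mixed, so spend your first replicates on these checks:

- Extract one milk with and without pretreatment: lysozyme plus mutanolysin for 30 minutes at 37 °C, then proteinase K for 30 minutes at 55 °C. Retain it unless the profiles agree within replicate scatter.
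- Beat a whole-cell mock community gently and hard, including both genera, Gram-negatives and Corynebacterium. Choose the intensity that departs least from its known composition.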